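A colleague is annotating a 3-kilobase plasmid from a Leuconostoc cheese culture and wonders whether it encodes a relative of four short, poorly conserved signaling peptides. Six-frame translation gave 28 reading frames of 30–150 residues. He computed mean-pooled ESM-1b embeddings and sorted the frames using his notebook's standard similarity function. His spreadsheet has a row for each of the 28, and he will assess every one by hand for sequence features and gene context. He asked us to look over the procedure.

The procedure is suitable, and he can keep the notebook's cosine score.

Cosine becomes a hazard when tens of thousands of frames from a whole genome compete for a few places on a shortlist. With mean-pooled ESM-1b vectors, a short, divergent relative can fall below the cutoff for every query and never be examined. The loss of vector length is a possible but untested explanation. In that setting, one ranks the unnormalized vectors by Manhattan or Euclidean distance.

Here there are 28 frames and he will read them all. The score only determines the order of reading, so even a relative ranked last gets the same attention. He should continue as follows.

1. Confirm that the extraction covered both strands and, because the plasmid is circular, any frames crossing the point where the sequence file begins.
2. Check that the four full-length queries and the plasmid frames were embedded and averaged in the same way.
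3. Calculate cosine similarity, Σqᵢxᵢ / (‖q‖‖x‖), for each query q and frame x, and sort the rows by their highest score.
4. Examine every row for a plausible start codon, a ribosome-binding site, and the leader and composition expected of the family. Do not dismiss a frame for scoring poorly.
5. Note any neighboring genes for export or sensing, and whether the frame overlaps a well-supported gene such as the one for replication.
6. Record plausible frames as candidates awaiting experimental confirmation. If none qualifies, report that inspection found no candidate on this plasmid, without drawing conclusions about the chromosome.

If he later extends the search to the chromosome and reads only the best hits, the metric will need revisiting. Laboratories disagree about how general the advantage over cosine is, so he should then test whether his known peptides find each other in the top five against that entire background, excluding self-matches. Success among 28 frames would not settle that.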